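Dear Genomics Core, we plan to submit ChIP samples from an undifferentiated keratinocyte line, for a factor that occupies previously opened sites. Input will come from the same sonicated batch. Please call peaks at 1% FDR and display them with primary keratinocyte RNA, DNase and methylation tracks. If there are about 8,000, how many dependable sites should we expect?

Dear colleagues, uneven shearing often worries people, but your input shares the same sonication and controls for it. We're more cautious about equating a count of significant signals with a count of dependable ones. The statistics estimate how often chance beats the control, and are silent on whether another assay will agree.

Your cutoff seems to imply just 80 errors. With factors like yours, though, 2,000 or more of those peaks could lie in closed chromatin. Such peaks are mainly distal and mostly fail validation, for reasons still unknown, so the raw count would exaggerate your enhancers.

We recommend keeping only peaks whose most enriched 250 bp overlaps a DNase-sensitive region, and your primary keratinocyte track is suitable. Plan on roughly 6,000 remaining, and possibly far fewer. We'll send both sets. Please test 10 to 15 random sites from each, plus open sites without peaks, by qPCR in two independent ChIPs. Only the retained set should routinely reach twofold.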